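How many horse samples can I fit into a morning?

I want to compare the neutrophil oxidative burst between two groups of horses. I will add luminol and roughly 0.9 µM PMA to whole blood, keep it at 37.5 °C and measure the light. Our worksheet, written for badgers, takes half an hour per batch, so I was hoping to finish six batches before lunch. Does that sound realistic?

Budget at least 90 minutes of recording per batch. Badger blood peaks at about 10–15 minutes, but horse blood under your conditions peaks at around 50–60. After half an hour you would have seen only the upward slope. You would underestimate peak and total output, and a horse that responds slowly would look like one that responds weakly.

Start each sample within 30 minutes of collection, alongside a control with buffer in place of PMA. Keep the tubes warm and dark, and read them every 5 minutes. You can recover some throughput by staggering the starts and rotating tubes through the instrument.

Before fixing the timetable, try a few horses and check that their curves turn downward. The evidence for the equine timing is thin, so extend the run if the highest value is among the last readings. Check again if you alter the temperature or PMA concentration.

For the comparison, divide readings by the neutrophil count from the same draw. Then fit the whole curves with a mixed model that has a random intercept per horse and autoregressive errors.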